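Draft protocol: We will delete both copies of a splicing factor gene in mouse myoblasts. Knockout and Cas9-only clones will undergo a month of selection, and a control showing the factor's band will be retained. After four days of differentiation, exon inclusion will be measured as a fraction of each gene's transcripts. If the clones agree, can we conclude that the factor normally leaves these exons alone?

Comments: Changes in transcript abundance could distort raw counts, but you are using fractions.

My concern is that your sole benchmark undergoes a lengthy procedure, which could use up the difference you want. In narcoleptic mice, brain cannulation and vehicle infusion can leave hardly any attacks for a drug to suppress.

Your control may similarly have little protein left to lose. In one herpesvirus-infected line, selected controls make far less target than parental cells, despite retaining a band and function. In myoblasts this is only a suspicion, but until it is checked, agreement cannot exclude regulation at normal levels.

1. Differentiate parental cells and several controls together.
2. Quantify the factor against serially diluted parental lysate.
3. Choose a control near the parental level, and assay parental splicing too.
4. Confirm important nulls by acute depletion in parental cells.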